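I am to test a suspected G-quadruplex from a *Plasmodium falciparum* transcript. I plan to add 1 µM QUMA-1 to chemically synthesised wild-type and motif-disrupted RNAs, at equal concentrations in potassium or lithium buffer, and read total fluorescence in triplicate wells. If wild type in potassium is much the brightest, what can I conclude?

I would be assigning all the light to one source on the strength of a dye's reputation. That goes wrong when a new sample contains something else that the dye can label. In fixed parasites, much QUMA-1 staining is DNase-sensitive, so whole-cell readings exaggerate the RNA contribution.

But that requires DNA in the sample. My RNAs are made chemically, without parasite material or even a DNA template, so there is none to compete.

I will therefore skip nuclease treatment, subtract dye-only blanks for each buffer, and compare the four conditions directly. Fluorescence that depends on both potassium and the intact motif would support the conclusion that this RNA can form a quadruplex in vitro.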